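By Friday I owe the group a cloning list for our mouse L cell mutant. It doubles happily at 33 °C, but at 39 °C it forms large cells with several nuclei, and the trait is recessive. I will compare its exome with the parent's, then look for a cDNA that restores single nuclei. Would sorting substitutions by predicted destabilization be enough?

No, because that sort would never show me a frameshift or early stop. FM3A cells become multinucleated at 39 °C simply from lacking DIAPH3, although the gene looks dispensable at 37 °C. I cannot assume L cells behave alike, but my filter should allow it.

I will list every homozygous truncating or missense change that the parent lacks, without requiring the gene to be essential. Then I will take those connected with any part of division. Friday's list gets both kinds, each for comparison with empty vector at 33 °C and 39 °C.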